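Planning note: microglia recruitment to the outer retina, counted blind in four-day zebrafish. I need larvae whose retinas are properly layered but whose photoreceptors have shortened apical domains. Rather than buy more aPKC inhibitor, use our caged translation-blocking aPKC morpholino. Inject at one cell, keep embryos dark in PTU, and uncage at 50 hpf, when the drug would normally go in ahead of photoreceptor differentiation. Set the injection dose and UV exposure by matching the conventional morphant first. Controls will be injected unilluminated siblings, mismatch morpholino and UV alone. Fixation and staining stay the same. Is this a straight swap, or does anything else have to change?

The inhibitor acts on aPKC protein that is already in the cell, whereas the morpholino only stops more from being made. Does 50 hpf mean the same thing for both? Until uncaging, the retina will have spent two days making aPKC and concentrating it at the apical surface. That pool has to decay or be diluted before activity falls, and photoreceptor precursors leaving the cell cycle will get little dilution from division.

Apical domains could therefore grow on existing protein through much of the time left before fixation. An unchanged microglia count would then say nothing about recruitment, because the intended defect might never have formed.

Would matching the conventional morphant catch this? It would show that the reagent can be released and can block translation, but that morphant is deprived of new protein from the start, while its cells divide rapidly. It cannot tell you how quickly an older retina loses its supply. The unilluminated, mismatch and UV controls address leakage and toxicity, and they would all look reassuring if the knockdown simply came too late.

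Could you just uncage much earlier? That carries the opposite risk, since aPKC maintains the neuroepithelial polarity on which layering depends. You need the protein to last long enough for lamination and then fall before apical growth. Without knowing its turnover, you cannot assume such a window exists. Zebrafish also have two aPKCs, and a morpholino may spare one that the drug inhibits, so the tissue phenotype has to decide whether the depletion is enough.

The timing needs to be established afresh before you swap. Run one pilot, uncaging siblings at roughly 26, 34, 42 and 50 hpf alongside your planned controls. Stain for apical aPKC at about 55 and 72 hpf, then score layering and apical domain length at four days. If a time gives reduced protein and short apical domains in a properly layered retina, use the latest such time for the blind counts. If none does, buy more inhibitor.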